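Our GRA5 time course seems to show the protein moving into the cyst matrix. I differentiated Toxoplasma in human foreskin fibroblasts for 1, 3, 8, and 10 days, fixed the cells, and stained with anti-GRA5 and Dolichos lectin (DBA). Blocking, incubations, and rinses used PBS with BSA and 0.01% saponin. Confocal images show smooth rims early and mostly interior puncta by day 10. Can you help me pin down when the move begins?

The saponin in every solution stands out. Mature cysts can lose their GRA5 rims to it even at 0.01%, which looks like inward movement. Repeat each age with a lone 10-minute pulse at that concentration, then block, stain, and rinse without detergent. Because pulsed walls will not show DBA on days 1 and 3, find cysts by transmitted light and run parallel coverslips in continuous saponin and in 0.2% Triton X-100, which reveals day-1 walls. If pulsing preserves the late rims, their apparent departure was probably extraction.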